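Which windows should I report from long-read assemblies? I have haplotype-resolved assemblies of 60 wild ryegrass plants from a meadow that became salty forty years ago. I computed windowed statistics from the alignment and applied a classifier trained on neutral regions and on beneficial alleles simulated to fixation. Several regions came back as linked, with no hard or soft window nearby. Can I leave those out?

Keep them for now. Whatever the sequencing platform, that training tends to turn a partial hard sweep into a linked call, rarely a soft one, even at dead center. It probably resembles a finished sweep's shoulder.

Rebuild with nine classes: neutral, plus completed and partial versions of hard and soft sweeps, each centered or linked. Use roughly 2,000 simulations apiece under your demography, with partial endpoints spanning frequencies 0.20 to 0.99. Expect most partial hard sweeps back, with little accuracy lost elsewhere. Experience varies among labs, so score both classifiers on fresh simulations of every class.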